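A protein chemist would naturally assume that a greasy tail can be dropped if the rest still folds. But Bcl-xL without its membrane-anchoring tail can fold properly and fail to inhibit its calcium channel. Possibly the tail holds it where it needs to be.

You might equally assume that a disordered fragment has nothing to lose by being unfolded during purification. Yet one with two binding motifs can emerge with the weaker motif barely engaging, possibly because some local structure had aligned them. Both preparations pass an obvious inspection while possibly lacking the arrangement that they need.

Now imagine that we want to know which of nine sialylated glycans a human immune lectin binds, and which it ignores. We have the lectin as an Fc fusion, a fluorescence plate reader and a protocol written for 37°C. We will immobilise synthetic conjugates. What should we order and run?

Notice that we too are swapping a native arrangement for a convenient one, and that such swaps tend to weaken binding. Our sugar is the retained motif, and its carrier has the job of positioning it. If that goes badly, we cross a true ligand off the list. With those proteins you could go back to the intact preparation, but both our carriers are artificial, and we cannot assume that either is better.

So order all nine on polyacrylamide and on albumin, because a glycan can bind on just one. Coat at about 10 µg/ml, titrate, and subtract each empty carrier. Verify the coating, but remember that this doesn't show your lectin can get at it. Before you write "no detectable binding", repeat both at 4°C and check glycosyltransferase-transfected cells against empty-vector controls.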